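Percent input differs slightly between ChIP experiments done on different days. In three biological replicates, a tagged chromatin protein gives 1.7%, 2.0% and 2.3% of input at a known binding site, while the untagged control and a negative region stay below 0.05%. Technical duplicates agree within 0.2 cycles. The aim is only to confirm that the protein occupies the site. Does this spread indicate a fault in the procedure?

No, that is good reproducibility for ChIP. Your replicates average 2.0% of input with a standard deviation of 0.3%, a coefficient of variation of 15%. The gap between the lowest and highest corresponds to less than half a qPCR cycle, which small daily differences in crosslinking, shearing and bead recovery easily explain.

Every replicate is more than 30-fold above both controls. The untagged control shows that the signal depends on the tagged protein, the negative region shows that it is selective for the site, and duplicates within 0.2 cycles show that the qPCR is behaving.

You can conclude that the protein occupies the site, with no further optimisation or repeats. Average the technical duplicates within each experiment, then plot the three biological values as individual points with their mean and standard deviation, alongside both controls on the same percent input scale.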